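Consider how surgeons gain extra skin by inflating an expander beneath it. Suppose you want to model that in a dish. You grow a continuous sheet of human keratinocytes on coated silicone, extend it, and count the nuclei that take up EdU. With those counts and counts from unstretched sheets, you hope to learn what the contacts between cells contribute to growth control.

Inhibit focal adhesion kinase, or FAK, two hours before you pull and throughout, treating unstretched sheets identically. Why? Pulling also loads matrix attachments, even ones you can hardly see, and the resulting FAK signal can drive enough proliferation to conceal restraint from junctions. Now divide the stretched EdU fraction by the unstretched fraction. Does the drug bring that ratio below one? If so, keep it present and ask whether α-catenin knockdown, against control knockdown, removes the drop. Laboratories disagree on how general this is, so include vehicle sheets and verify FAK activation and its blockade yourselves.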